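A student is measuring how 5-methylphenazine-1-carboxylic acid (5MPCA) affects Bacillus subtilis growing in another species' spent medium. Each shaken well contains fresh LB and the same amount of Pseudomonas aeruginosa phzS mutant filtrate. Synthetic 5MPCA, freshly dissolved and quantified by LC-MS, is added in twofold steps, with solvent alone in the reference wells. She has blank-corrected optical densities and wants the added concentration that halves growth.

Each well's dose equals the filtrate's contribution plus the amount added. When the filtrate is the only source, that dose may be nearly zero, which calls for an E. coli producer carrying phzA-G, phzM and late-frameshifted phzS. Here, measured synthetic compound supplies the dose, so ordinary analysis applies.

Because all wells share one background, relative growth is G(c) = OD(c)/OD(0), where c is the added concentration. Fit G against log c and read off where G = 0.5. Reports on mutant filtrates vary, so check the background by LC-MS if quoting total concentration.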